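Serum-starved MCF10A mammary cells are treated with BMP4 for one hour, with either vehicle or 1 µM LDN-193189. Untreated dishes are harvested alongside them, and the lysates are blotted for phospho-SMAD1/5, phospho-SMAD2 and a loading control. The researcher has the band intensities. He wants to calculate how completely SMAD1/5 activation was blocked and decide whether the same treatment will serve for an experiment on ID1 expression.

Most people would use LDN-193189 alone and compare the lanes directly, and here that is correct. To see why, trace the phosphate back to its kinase.

A single inhibitor falls short when TGF-β supplies the stimulus. In that case TGFBR1 is active, and some SMAD1/5 phosphorylation persists, possibly because inhibited ACVR1 still offers the substrate to TGFBR1. Clearing it takes an additional 0.125–0.25 µM SB-431542. These dishes, however, received BMP4. It signals through BMP type I receptors, which LDN-193189 inhibits, and does not need TGFBR1. A second drug has no remainder to remove.

The calculation follows from what each lane contains. After division by the loading control, the untreated lane gives basal phosphorylation, B. The BMP4 lane with vehicle gives S, so the full induction is S − B. The drug lane gives D, so the induction left over is D − B. The fraction remaining is therefore (D − B) / (S − B).

A value around zero, or below it if basal BMP signaling is also suppressed, indicates a complete block. He can then carry the treatment unchanged into the ID1 experiment.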